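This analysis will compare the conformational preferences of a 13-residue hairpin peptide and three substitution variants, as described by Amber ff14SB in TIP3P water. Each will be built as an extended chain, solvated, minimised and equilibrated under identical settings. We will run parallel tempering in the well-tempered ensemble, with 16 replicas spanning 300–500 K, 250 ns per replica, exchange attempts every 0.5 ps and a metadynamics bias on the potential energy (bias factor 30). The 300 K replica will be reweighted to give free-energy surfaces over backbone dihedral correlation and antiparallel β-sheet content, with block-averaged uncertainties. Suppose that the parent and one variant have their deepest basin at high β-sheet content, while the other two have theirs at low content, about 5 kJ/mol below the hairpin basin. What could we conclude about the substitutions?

Let's follow one peptide. It starts extended, and every half picosecond it may be offered a different temperature. The energy bias broadens its energy fluctuations so that neighbouring replicas overlap, letting it travel up and down the ladder. Near 500 K it loses its hydrogen bonds and rearranges within nanoseconds, then it cools and tries turns and strand pairings again. Whenever we record it at 300 K, the exchange rule and reweighting give that conformation its proper statistical weight, so the hot excursions do not distort the result.

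Does it have long enough to forget its start? Left at 300 K, a hairpin can take a microsecond or more to fold, so a plain 250 ns run would be doubtful. Here we have 4 µs in total per sequence, with repeated heating to escape traps, which is reasonable for 13 residues. All four also reach a hairpin basin from extended chains, so the two low-content variants have not simply failed to find it. To erase 5 kJ/mol, about twice the thermal energy, we would need their relative weights to be wrong roughly sevenfold. A residual error of 1–2 kJ/mol seems more likely. We should discard the initial transient and confirm that the gap holds across later blocks, with replicas both folding and unfolding.

We should also remember that our peptide feels ff14SB and TIP3P, whose secondary-structure preferences can differ from reality by a few kJ/mol. That limits predictions for a real solution, but our question concerns the model itself.

We can therefore conclude that, in this model at 300 K, one substitution preserves the parent's preference for the hairpin, while the other two shift it towards conformations with little β-sheet. Their hairpins remain accessible as minority states, at roughly one to seven if the basins have similar widths. We should integrate over each basin before quoting actual populations.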